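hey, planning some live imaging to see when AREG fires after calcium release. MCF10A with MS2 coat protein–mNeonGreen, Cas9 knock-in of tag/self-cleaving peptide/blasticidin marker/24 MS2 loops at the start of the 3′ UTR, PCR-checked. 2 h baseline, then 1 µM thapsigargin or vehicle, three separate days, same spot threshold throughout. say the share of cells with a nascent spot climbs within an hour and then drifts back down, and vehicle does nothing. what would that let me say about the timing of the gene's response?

A cell in this experiment first spends two hours on the stage, allowing disturbances from handling to settle, with AREG probably firing in occasional bursts. Thapsigargin then blocks its SERCA pumps. Calcium leaks from the ER within minutes, store-operated entry follows, and calcium-responsive signalling reaches the promoter. Polymerase must travel roughly 10 kb before making the loops, so a spot appears several minutes after initiation. That lag matters for minute-by-minute claims but is small against an hour.

The responding allele carries a sizeable insert, which could make it behave differently from native AREG. However, the promoter and upstream regulatory sequences remain in place, and the marker is translated from the same message without a promoter of its own. The cassette could alter mRNA stability, spot brightness or dwell time, but creating a drug-dependent rise and fall would require new regulation that it is unlikely to supply. Counting nascent spots also largely avoids effects on mature message.

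Meanwhile, the cell cannot refill its stores, because thapsigargin is effectively irreversible, and ER stress develops over tens of minutes to hours. The later measurements therefore come from a cell experiencing more than a brief calcium pulse. This limits claims about why transcription declines, although it leaves the observed timing intact. Bleaching could also push spots below a fixed threshold, but it would have to be substantial, and identically imaged vehicle cells would lose their baseline spots too.

The result would support the straightforward reading that thapsigargin-induced calcium mobilisation is followed by a transient increase in AREG transcription, beginning within an hour and then subsiding. Onset and peak can be reported to within the frame interval, with initiation preceding visible spots by a few minutes. This describes the fraction of cells detectably transcribing, while individual burst durations would need single-cell traces.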